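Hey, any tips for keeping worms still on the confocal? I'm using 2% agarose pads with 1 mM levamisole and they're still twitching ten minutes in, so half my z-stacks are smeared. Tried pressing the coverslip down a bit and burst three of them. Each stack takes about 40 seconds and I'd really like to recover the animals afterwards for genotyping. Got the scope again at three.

Your levamisole is probably just too dilute. I'd go to 5 mM and use a stiffer pad, which usually holds worms for a 40-second stack and still lets them recover.

1. Make fresh 5 mM levamisole in M9 and some 5% agarose pads, using tape spacers for even thickness.
2. Soak a few worms in a drop for 5 to 10 minutes, until they stop moving. If they still twitch, go to 10 mM.
3. Mount them in 2 to 3 µL, since excess liquid lets them drift. Lower the coverslip without pressing and leave it unsealed, or tack the corners with Vaseline.
4. Image within about 30 minutes.
5. Add M9 at the edge, lift the coverslip gently, and move each worm to its own seeded plate. They usually crawl again within a few hours.

If that isn't enough, use 10% agarose pads with about 1 µL of 0.1 µm polystyrene beads, which hold worms by friction, with or without levamisole. Cropping the field and cutting averaging will also shorten each stack.

Try one slide under the dissecting scope before three. Mount only a few worms and sketch their positions so you can match images to genotypes. Any that don't wake up can still go straight into lysis buffer for PCR.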